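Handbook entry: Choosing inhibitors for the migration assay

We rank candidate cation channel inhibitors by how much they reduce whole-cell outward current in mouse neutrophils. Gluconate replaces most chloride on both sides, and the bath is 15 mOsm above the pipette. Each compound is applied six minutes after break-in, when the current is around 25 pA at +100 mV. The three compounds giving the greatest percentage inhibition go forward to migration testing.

Six minutes of dialysis activates the "swelling-activated" anion current, even in this hypertonic bath. Gluconate carries it, so the 25 pA may be partly anionic.

1. Test 100 µM NPPB on your cation current in perforated patch, because anion blockers can affect cation channels.
2. If it is harmless, record with NPPB throughout, because anion current distorts percentage inhibition.
3. Otherwise, screen in amphotericin perforated patch, where that current stays essentially absent.
4. Rank only the new recordings, because earlier winners may have inhibited the wrong channel.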